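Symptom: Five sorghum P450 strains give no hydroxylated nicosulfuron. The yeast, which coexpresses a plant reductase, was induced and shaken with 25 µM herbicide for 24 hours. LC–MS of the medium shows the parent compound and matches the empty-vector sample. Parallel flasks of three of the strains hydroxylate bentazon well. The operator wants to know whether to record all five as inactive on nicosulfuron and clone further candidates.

The nicosulfuron was offered only to intact cells. These can give no product even with an active enzyme, probably through poor uptake, though that is unmeasured. Bentazon turnover cannot validate this negative.

Prepare microsomes and incubate 250 µg protein with 200 µM nicosulfuron and 1 mM NADPH in 100 µL of 50 mM Tris-HCl, pH 7.5, at 28 °C for 20–120 minutes. Include maize CYP81A9, empty-vector and no-NADPH controls. Look for NADPH-dependent product at m/z 427, confirming accurate mass and fragmentation. Accept negatives only if CYP81A9 hydroxylates nicosulfuron in that run.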